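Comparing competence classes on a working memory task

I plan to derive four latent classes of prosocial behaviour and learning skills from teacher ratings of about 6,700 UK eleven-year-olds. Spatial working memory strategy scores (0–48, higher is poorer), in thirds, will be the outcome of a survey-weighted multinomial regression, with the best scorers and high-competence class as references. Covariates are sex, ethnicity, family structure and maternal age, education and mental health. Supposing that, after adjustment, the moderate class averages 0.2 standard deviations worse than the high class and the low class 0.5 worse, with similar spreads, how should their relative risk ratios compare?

I'll follow a child's score from the task to the ratio. Higher means poorer, so a worse class shifts towards the top third, and with the best scorers as the reference outcome, its ratios should exceed one. The score then loses its position within its third, which makes me wonder whether the cuts could create or distort an association. Because every class faces the same boundaries and has a similar spread, a worse average moves children out of the best third and into the worst. Reversing the order would take markedly different distribution shapes, which nothing here suggests. Tied integer scores may make the thirds unequal, but that only nudges the ratios. What gets left behind is some precision, which 6,700 children can afford unless a class is tiny.

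Next the child is assigned to a class, and some borderline children will land in the neighbouring one. That usually shrinks contrasts, but if the supposed differences describe the classes as assigned, the shrinkage is already included. Weighting and adjustment likewise need no further discount, since the differences are stated after adjustment.

For a rough calculation, I'll assume normal scores and split the high class evenly across the best, middle and worst thirds. A shift of 0.2 standard deviations gives about 26%, 33% and 41%, while a shift of 0.5 gives about 18%, 30% and 53%. Placing the cuts on the whole sample changes these percentages but barely changes the ratios.

So I expect a graded pattern, with the low class showing the larger ratios. For the worst versus best third, they should be roughly 1.5 for the moderate class and 3 for the low class. For the middle versus best third, they should be roughly 1.2 and 1.7. These compare the odds of one third against the best, so a ratio of 3 corresponds to only about 1.6 times the probability of being in the worst third.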